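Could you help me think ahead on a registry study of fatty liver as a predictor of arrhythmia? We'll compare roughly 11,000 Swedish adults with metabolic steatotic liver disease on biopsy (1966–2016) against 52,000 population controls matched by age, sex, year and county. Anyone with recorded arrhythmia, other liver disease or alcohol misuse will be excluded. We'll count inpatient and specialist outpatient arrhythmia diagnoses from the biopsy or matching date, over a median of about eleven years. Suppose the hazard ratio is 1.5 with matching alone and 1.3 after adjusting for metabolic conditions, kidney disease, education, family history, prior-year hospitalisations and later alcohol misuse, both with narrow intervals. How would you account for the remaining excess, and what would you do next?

Registers date an arrhythmia from its diagnosis, so silent disease uncovered around a liver work-up counts as new. Could that produce your excess? Such cases should surface mostly in the first year or two. To generate a 30% excess over eleven years, they would have to equal roughly three years of background diagnoses, despite your excluding recorded arrhythmia and adjusting for recent hospitalisations. That is unlikely to be the main explanation, and starting follow-up two years later will show any contribution.

I would read 1.3 as a real, modest predictive association. The fall from 1.5 suggests that shared risk factors explain part of it. Some of the remainder probably reflects obesity and insulin resistance, which diagnosis codes capture poorly, and closer medical attention. Some may reflect liver-related inflammation promoting atrial remodelling, although these data cannot establish causation.

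Next, I would test for a gradient from simple steatosis to cirrhosis, compare patients with their siblings, and separate atrial fibrillation from other arrhythmias. Report absolute risks too, with death as a competing event.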